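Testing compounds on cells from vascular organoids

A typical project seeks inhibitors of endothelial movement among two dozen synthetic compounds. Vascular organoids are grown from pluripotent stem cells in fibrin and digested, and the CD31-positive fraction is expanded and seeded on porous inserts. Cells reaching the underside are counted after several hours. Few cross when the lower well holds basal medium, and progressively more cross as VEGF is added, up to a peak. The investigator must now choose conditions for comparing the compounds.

The choice depends on what the cells can do unaided at the time of testing. In intact stem cell spheroids, where endothelial and mural cells arise together, networks develop even in basal medium. Supplying VEGF and FGF2 changes their pattern of growth more than their final extent, and can change which compounds are active. Treatments applied at that stage should be tested with and without the factors.

In this project, the organoids are only a source of cells. The compounds meet purified endothelium whose migration demonstrably requires added VEGF. A duplicate screen in basal medium would offer almost no movement to inhibit. The conventional design, with one submaximal stimulus, is therefore appropriate.

1. Select a VEGF concentration on the rising part of the curve, giving about 70–80% of peak migration. Avoid doses beyond the peak, where chemotaxis can decline.
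2. Use cells at a consistent passage, confirm that they retain endothelial markers, and rest them for a few hours in low-serum medium without growth factors.
3. Seed equal numbers on identically coated inserts. Add each compound to both compartments, and VEGF to the lower one only.
4. Include replicate vehicle inserts with and without VEGF on each plate, together with a known VEGF receptor inhibitor. Keep the solvent concentration constant.
5. Incubate for the time used in the dose series. Wipe the upper surfaces, fix and stain the membranes, and count nuclei in predetermined fields.
6. Calculate the remaining response as (T − U)/(S − U), where T is the treated count, S the stimulated vehicle count and U the unstimulated vehicle count. Treat each insert as one observation, and derive the hit cutoff from control variability.
7. Measure viability and attachment over the same interval, since dead or detached cells also fail to cross.
8. Retest active compounds at several concentrations on cells from separate differentiations.

The resulting hits are inhibitors of VEGF-stimulated migration. Their effects on whole networks require a separate experiment.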